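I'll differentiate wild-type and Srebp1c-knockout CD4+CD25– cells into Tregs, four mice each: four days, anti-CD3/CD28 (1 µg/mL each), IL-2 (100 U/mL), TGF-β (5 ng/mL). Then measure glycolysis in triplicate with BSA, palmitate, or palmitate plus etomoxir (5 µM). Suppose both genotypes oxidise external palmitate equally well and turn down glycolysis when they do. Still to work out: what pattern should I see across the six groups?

Oxidising palmitate supplies acetyl-CoA, NADH and citrate, which restrain glucose use. Etomoxir inhibits CPT1, limiting palmitate entry into mitochondria, so it should release that restraint.

Could etomoxir instead alter glycolysis by killing cells or changing their differentiation? It is added for the assay, after the four days of differentiation are complete, leaving little time to change cell identity. Also, 5 µM is enough to inhibit CPT1 but well below the roughly 100–200 µM associated with complex I inhibition and coenzyme A depletion. Neither effect is likely to shape this result.

Average the triplicates for each mouse, giving four values per group, and compare treatments within mice. Equal responses to palmitate do not require identical baselines, so also express each value relative to that mouse's BSA wells.

Both genotypes should show the same pattern: baseline glycolysis with BSA, a fall with palmitate, and recovery to around the BSA level with palmitate plus etomoxir. The fall and recovery should be similar in wild-type and knockout cells, giving a treatment effect with no appreciable genotype-by-treatment interaction.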